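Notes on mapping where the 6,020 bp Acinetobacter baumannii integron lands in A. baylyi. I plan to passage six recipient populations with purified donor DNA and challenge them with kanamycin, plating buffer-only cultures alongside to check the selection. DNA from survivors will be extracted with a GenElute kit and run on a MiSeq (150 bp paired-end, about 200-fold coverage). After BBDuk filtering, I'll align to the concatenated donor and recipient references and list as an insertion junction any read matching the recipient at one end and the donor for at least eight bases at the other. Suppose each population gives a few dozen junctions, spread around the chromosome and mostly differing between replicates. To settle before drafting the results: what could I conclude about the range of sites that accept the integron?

I could conclude nothing about the range of accepting sites from that list, because the eight-base rule would generate scattered junctions even without any insertion.

There are only 65,536 possible eight-base sequences. A donor genome of roughly 4 Mb contains nearly all of them, typically many times over, and even the integron alone contains roughly one in six, counting both strands. At 200-fold coverage I will have about five million reads per population. Any with an end spoiled by sequencing errors, leftover adapter or a library chimera could pass, and a few dozen requires only about one read in 100,000. Such artefacts would be spread around the chromosome and differ between replicates, exactly as supposed.

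Kanamycin survival, with clean buffer-only plates, supports acquisition of resistance but does not validate any junction. Homology between the two species adds further ambiguity to short matches.

I will instead require roughly 30 or more uniquely mapping bases on each side, several independent fragments sharing the breakpoint, consistent read pairs, and evidence for both ends of the insert. Running untransformed recipient reads through the same pipeline will show the background. I will also sequence individual resistant colonies, where a real junction should approach full coverage, and confirm sites by PCR or long reads. Only those confirmed sites belong in the results.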